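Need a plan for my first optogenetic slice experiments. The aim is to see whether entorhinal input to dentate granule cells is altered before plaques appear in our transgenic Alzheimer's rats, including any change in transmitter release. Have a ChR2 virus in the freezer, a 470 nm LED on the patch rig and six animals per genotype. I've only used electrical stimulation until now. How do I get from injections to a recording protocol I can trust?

Pilot the injections in two or three spare rats before committing your twelve.

1. Assuming an AAV, inject 300 to 500 nL into medial entorhinal cortex at 100 nL/min, waiting ten minutes before withdrawing. Target lateral entorhinal cortex instead if early vulnerability is your priority.
2. Allow four weeks, then cut 350 µm horizontal slices. Look for expression in the middle molecular layer (outer for lateral injections), excluding animals with hippocampal spread.
3. Hold granule cells at −70 mV in picrotoxin, rejecting series resistance changes above 20%.
4. Deliver 1 to 2 ms flashes every 20 seconds, building an input-output curve over roughly 0.5 to 10 mW/mm².
5. Record half-maximal pairs at 100 and 200 ms intervals. Illuminate axons away from the cell, since lighting terminals inflates release.
6. Confirm monosynaptic input in a subset with 1 µM TTX plus 100 µM 4-AP, after measuring release.

Amplitudes depend on expression, so emphasize paired-pulse ratio, coefficient of variation and quantal size measured in strontium. Keep electrical stimulation as a cross-check, because ChR2 desensitization can mimic depression. You can trust the protocol once responses hold for 20 minutes and lowering calcium raises the ratio.

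If the ratio is similar between genotypes, check with FM1-43 unloading before calling release normal. Amyloid may mask a ratio change by desensitizing AMPA receptors, though this is uncertain even in CA1 and may not apply in the dentate.

Record blind, alternate genotypes and analyze by animal, remembering that six per group detects only large effects. Fix spare slices to confirm that plaques are absent.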